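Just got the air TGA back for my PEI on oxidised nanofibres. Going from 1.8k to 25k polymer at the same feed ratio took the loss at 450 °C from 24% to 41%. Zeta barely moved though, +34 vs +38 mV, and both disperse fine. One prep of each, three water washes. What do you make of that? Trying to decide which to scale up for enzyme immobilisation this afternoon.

I would scale up the 25k. Longer chains leave more loops and tails extending from the surface, which usually means more polymer retained and a better hold on the enzyme. The similar zeta values are expected, since zeta levels off once the surface is covered and says little about layer thickness.

The 25k probably does carry more, but 24% and 41% are not PEI loadings. They include water and loss from the oxidised fibres, so normalise at 150 °C and compare with the uncoated support. Even that may overstate them, since PEI-coated oxidised nanotubes may burn early in air along with their coating, and your fibres might too. For real loadings, send both for nitrogen analysis with the bare fibres and neat PEI, though today's choice need not wait. Three water washes may also leave loose 25k behind, which could complex your enzyme in solution.

Before committing, shake a little of each in 0.5 to 1 M NaCl for 30 minutes, rinse, and test the washes with copper sulfate, which turns deeper blue with PEI. If much comes off, add salt washes to the larger prep and measure its nitrogen content afterwards.

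If time allows, offer both about 50 to 100 mg enzyme per gram for an hour in 10 mM buffer, at a tolerated pH above its isoelectric point. Compare activity on the rinsed solids, since PEI interferes with common protein assays. Choose the 1.8k if it matches that activity or the 25k keeps shedding. With only one prep of each, keep today's scale-up to about fivefold.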